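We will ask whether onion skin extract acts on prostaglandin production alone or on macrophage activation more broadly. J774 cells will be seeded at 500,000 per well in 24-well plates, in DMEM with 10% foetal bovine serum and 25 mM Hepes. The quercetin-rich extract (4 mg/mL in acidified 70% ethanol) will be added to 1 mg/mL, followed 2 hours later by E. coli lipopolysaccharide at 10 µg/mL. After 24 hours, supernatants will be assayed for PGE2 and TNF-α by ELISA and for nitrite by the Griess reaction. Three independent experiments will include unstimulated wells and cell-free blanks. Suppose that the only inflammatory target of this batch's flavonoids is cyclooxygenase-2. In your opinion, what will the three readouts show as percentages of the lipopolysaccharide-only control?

In healthy cells, selective cyclooxygenase-2 inhibition would lower PGE2 while leaving nitrite and TNF-α near 100%. TNF-α might even rise, because PGE2 normally restrains its production.

That pattern requires the macrophages to survive treatment, so the dilution matters. Reaching 1 mg/mL from a 4 mg/mL stock makes the stock one quarter of the well volume, giving 17.5% ethanol, or roughly 3 M. Cell assays usually keep ethanol at or below about 0.5%. At 17.5%, membranes will be damaged and most cells will probably be dead or dying within the 2 hours before lipopolysaccharide arrives. Hepes may buffer some of the acid, but it offers no protection against the solvent.

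These cells will not mount a TNF-α response or induce cyclooxygenase-2 and nitric oxide synthase. The outcome will resemble broad suppression of activation, and neither untreated, unstimulated wells nor cell-free blanks will reveal the cause. The extract's colour may add to the Griess absorbance, which extract-containing blanks can correct.

The extract should be dried and redissolved as a much more concentrated stock, then tested over a lower dose range with matched vehicle controls and a viability measurement, such as ATP content or live-cell counts.

As designed, PGE2, TNF-α and blank-corrected nitrite will all fall to around unstimulated levels or below, roughly 0-10% of the lipopolysaccharide-only control, because the ethanol has killed the cells.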